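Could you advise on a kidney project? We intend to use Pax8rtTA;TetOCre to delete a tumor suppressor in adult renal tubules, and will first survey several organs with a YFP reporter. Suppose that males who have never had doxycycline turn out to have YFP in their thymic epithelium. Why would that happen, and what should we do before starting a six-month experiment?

Expect that result, because this transgene pair does recombine in thymic epithelium without the drug. The source is unsettled. TetOCre might be active by itself, or Pax8rtTA might retain some uninduced activity. YFP cannot tell these apart, and swapping one transgene may leave you with the same problem.

Harm depends on the allele. In oviduct cancer models expressing the RB family inhibitor T121, the thymus grows until breathing fails, probably because the leak switches T121 on there. Experience with Brca1 or Brca2 deletion alongside Pten and p53 shows no such overgrowth. Neither outcome predicts yours, and kidney sections cannot tell you what is happening in the chest.

Section kidney and thymus from dosed and never-dosed reporters, add an epithelial stain, and judge background from Cre-negative reporter littermates. If the thymic epithelium is positive, raise a small group with your actual deletion, giving doxycycline to only some. Track breathing for the full six months and weigh each thymus at collection. Compare both groups with Cre-negative littermates, since both could be affected, and expand the colony if they match those controls.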